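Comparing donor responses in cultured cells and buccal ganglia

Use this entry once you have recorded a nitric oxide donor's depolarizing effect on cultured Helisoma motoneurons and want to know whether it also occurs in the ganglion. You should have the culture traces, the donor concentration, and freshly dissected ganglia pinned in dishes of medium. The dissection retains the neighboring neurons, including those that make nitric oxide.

1. Pretreat half the ganglia with 1 mM L-NAME plus 100 µM 7-nitroindazole for one to two hours. Their own nitric oxide may otherwise saturate the response, hiding the donor's effect.
2. Keep the rest in vehicle equally long to control for incubation.
3. Apply the culture dose to both groups, since the donor bypasses the inhibited synthase.
4. Compare voltage changes between spikes at 30 seconds and 3 minutes. Recovery toward the culture response supports saturation.
5. Repeat for each cell type, because evidence that this generalizes is thin.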